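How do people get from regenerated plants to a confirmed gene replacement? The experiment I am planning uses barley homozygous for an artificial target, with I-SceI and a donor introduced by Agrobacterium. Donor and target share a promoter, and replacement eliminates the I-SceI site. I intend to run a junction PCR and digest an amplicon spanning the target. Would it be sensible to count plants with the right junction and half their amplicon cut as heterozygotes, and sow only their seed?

That count would greatly overstate your success, and you would be throwing away your best plants. Most or all of those apparent heterozygotes will fail to transmit targeting. Some carry recombined donor integrated away from the target, which happens even without nuclease. Others never pass on the junction. Are those others chimeras? My guess is that some could be, with the junction confined to tissue that makes no seed.

Heritable events are concentrated among plants whose amplicon resists I-SceI, about one transformant in ten. Here is how to find and confirm them.

1. Search the full T-DNA, with its marker and nuclease cassettes, for places where your primers could bind unintentionally.
2. Use spanning primers that amplify both the original and replaced alleles. Digest alongside the starting line, which has to cut to completion, and sort plants into about 0, 50, 75 and 100% cut.
3. In another reaction, pair a donor-specific primer with one beyond the homology to detect the junction.
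4. Move junction-positive plants with little or no cutting to the front. An overlarge band can mean donor inserted into donor, but it can also mean real targeting with a damaged junction. Keeping those resistant plants is an option if you can live with the damage.
5. Test inheritance, since some resistant plants fail too. One way is to self them and look for loss of the original allele in about twelve seedlings each. For a nonchimeric heterozygote, the chance of catching a replacement homozygote among n seedlings is 1 − 0.75^n, or 97% with twelve. Those seedlings should give only donor-derived product across the target. If junction and target segregate independently, the junction is elsewhere.
6. Verify both ends with a DNA blot and long-range PCR, because the far side can be rearranged.

Sow seed from the resistant plants first, and give half-cut plants only the spare trays.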